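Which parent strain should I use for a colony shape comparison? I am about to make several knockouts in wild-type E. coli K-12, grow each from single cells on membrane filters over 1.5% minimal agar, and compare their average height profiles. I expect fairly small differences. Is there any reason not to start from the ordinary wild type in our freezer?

Best answer: Make a ΔfliC parent, build all your knockouts in it, and use it as your control. Firm agar underneath does not immobilize bacteria on a filter. Flagellated cells still move there, producing irregular colonies whose scatter can bury small phenotypes. Without flagellin, colonies grow reproducibly and symmetrically about their centres. Don't also remove phase-variable adhesins, as that is unneeded and may itself affect shape. The evidence is visual and narrow, so compare day-old colonies of both parents on your own filters. Skip the deletion if your phenotype depends on flagella.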